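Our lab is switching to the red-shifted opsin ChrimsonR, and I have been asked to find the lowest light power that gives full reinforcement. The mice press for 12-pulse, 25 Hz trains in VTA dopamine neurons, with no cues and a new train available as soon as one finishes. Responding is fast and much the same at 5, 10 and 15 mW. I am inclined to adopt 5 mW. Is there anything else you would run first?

I would test whether 5 mW still holds up when the mice must pause. With continuous access, unequal rewards can all drive pressing to its physical limit.

Insert a lockout from train offset, starting at 1 s. Use one power per session and step through 0, 1, 3, 10 and 0 s in 10-minute blocks, checking that pressing returns at the end. Presses during trains and lockouts should be recorded separately and earn nothing. Square-root the counts from each block's second half, then test the power by lockout interaction within mice. If 5 mW falls away while 15 mW holds, they are not equivalent.

The 1 s value rests on limited evidence about train length, and labs' findings conflict, so calibrate it for your opsin. A few seconds can suppress mice broadly, while rats can tolerate far longer. Nudge the wait up if all powers remain at baseline, or down if all fail. Moderate ratios of 5–10 are another option to pilot, though their support comes from rats working for different frequencies.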